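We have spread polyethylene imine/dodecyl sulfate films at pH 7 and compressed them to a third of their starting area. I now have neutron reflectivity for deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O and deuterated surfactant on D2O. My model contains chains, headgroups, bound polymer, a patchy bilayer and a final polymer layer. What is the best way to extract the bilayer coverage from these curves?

Normally you would fit one structure to everything, but that assumes coverage survives isotopic substitution. Your first two contrasts could agree near 40% while the third shows nothing detectable.

Simulate that third curve without your last two layers, then scan coverage upward for every contrast. In the fit, link chains, headgroups, bound polymer and all thicknesses. Let the bilayer and final polymer fractions float per curve, right down to zero, keeping them separate only if agreement clearly improves.

Describe zero as no patches resolved, since D2O nearly hides deuterated bilayers, and check it with new films and ellipsometry.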